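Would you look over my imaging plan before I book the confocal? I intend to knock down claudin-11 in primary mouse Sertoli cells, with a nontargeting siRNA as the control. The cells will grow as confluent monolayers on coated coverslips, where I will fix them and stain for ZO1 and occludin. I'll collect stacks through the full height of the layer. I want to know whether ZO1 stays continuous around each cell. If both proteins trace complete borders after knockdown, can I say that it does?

Breaks in a junctional network are visible when you see the network face-on and can follow each cell's outline. Testis cross-sections don't offer that view. In adult claudin-11 knockout mice, they show ZO1 and occludin together near the basement membrane, although ZO1 appears in fragments when the tubules are mounted whole.

Your cells lie flat and will be fixed where they grew. You will already see their entire perimeters, with no cutting or tubule isolation between the culture and the image. Your usual reading is therefore sound.

Fix and stain the knockdown and control coverslips side by side, and acquire the stacks with the same settings. Project each stack so that a border passing out of one focal plane isn't mistaken for a gap. With the file names coded, score ZO1 outlines as complete or interrupted, and summarize the scores for each independent culture.

If the outlines are complete in both groups, report that ZO1 remains continuous in these monolayers after knockdown. Go ahead and book the microscope.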